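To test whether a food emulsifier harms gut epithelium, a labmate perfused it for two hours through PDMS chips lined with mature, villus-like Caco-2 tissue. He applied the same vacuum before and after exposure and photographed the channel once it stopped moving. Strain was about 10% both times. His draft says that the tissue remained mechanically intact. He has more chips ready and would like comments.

That conclusion is premature, because even removing the cells may leave static strain unchanged. Their damping can be easier to see: expect something like a one-second recovery constant with tissue and a third less without.

He should film abrupt vacuum releases before and after dosing, fitting post-jump strain to ε_rest + A·exp(−t/τ). Next, he should strip each chip with trypsin and repeat, leaving the vacuum lines untouched. A retardation time τ dropping toward the stripped value indicates injury.

Experience elsewhere is inconsistent, so he must verify that untreated chips stay measurably slower than stripped ones.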